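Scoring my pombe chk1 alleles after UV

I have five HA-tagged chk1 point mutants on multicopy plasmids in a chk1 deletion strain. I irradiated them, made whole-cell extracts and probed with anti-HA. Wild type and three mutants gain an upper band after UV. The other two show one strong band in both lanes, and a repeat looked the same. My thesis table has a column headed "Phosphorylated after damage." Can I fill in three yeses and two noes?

Best answer: Enter the three yeses, but mark the other two as unresolved.

A smaller share of Chk1 shifts when it comes from a multicopy plasmid than from an integrated gene. A mutation can shrink that share until the upper band is invisible, although phosphorylation still occurs. Your wild-type lane cannot tell you whether a weaker response would show, and repeating the blot repeats its detection limit. You need to concentrate the protein and probe for the phosphorylated site.

1. Grow both mutants alongside wild type, nonphosphorylatable S345A and empty vector. Leave half of each untreated. Give the rest 100 J/m² on filters, then return them to medium for a time that yields strong wild-type phosphorylation.
2. Bead-beat in cold buffer containing 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF, 2 mM DTT, orthovanadate and protease inhibitors. Spin out debris at low speed.
3. Rotate 10 mg of protein in 500 µL with mouse anti-HA for an hour at 4°C, having titrated the antibody by Chk1 depletion. Add 50 µL of protein A beads for a second hour.
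4. Wash three times with lysis buffer and boil for five minutes in 120 µL of 2× Laemmli buffer.
5. Load 55 µL on each of two 8% gels. Probe one blot for pombe Chk1 phospho-S345 and the other with rabbit anti-HA.

Even a faint phospho-band earns a yes if it is induced and reproducible. If there is none, write "no detectable S345 phosphorylation," provided that HA recovery resembles wild type, wild type responds and both negative controls lack the band. Poor recovery settles nothing, and other sites remain untested.

Check UV survival too, since a resistant "negative" should make you doubt your sensitivity. Support for this approach comes from very few mutants, and neither the pull-down nor the phospho-antibody was evaluated alone, so use both.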